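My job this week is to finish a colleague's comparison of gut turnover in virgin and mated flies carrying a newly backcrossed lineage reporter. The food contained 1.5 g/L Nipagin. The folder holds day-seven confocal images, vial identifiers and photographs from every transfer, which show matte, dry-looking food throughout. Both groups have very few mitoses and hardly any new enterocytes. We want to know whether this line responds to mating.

Could the controls be hiding a response? That happens when microbial slime grows in virgin vials and drives their gut renewal up towards mated levels. Here the surfaces stayed clean and the virgin guts are quiet, so I can trust the baseline and have no reason to add Nipagin.

I will estimate the mated/virgin ratio and its confidence interval from vial means as usual. Since both groups are low, I will verify mating success and sampling time, and compare with a known responsive strain before calling this line unresponsive.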